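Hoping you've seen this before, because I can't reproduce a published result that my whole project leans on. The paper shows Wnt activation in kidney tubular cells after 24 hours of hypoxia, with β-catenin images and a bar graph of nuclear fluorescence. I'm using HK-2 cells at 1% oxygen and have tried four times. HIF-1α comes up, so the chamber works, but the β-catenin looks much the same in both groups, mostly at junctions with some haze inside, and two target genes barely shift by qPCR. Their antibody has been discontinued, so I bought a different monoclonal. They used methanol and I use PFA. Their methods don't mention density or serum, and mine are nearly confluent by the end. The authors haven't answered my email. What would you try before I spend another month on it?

I'd suspect density first, since confluent cells hold β-catenin at junctions and may respond weakly. With flat target genes too, antibody and fixation are less likely explanations.

Give it one experiment. Compare cells finishing at about 50% and full confluence, in 0.5% and your usual serum, after 6 and 24 hours of hypoxia, with matched normoxic controls. Include 5 µM CHIR99021 as a positive control. Measure AXIN2 and the paper's targets, and fix duplicate coverslips in PFA and cold methanol immediately, before they reoxygenate.

If CHIR raises AXIN2 without nuclear staining, change the fixation or antibody. If it does neither, try fresh cells. If CHIR works and hypoxia doesn't, repeat once, then try primary tubular cells or stop building on this result. Nuclear fluorescence alone is thin evidence of activation.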